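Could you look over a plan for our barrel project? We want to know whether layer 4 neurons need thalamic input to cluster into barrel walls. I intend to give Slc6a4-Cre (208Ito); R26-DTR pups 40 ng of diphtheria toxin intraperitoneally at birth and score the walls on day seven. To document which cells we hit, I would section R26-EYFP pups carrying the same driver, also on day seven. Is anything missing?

Add reporter brains collected at birth. This driver faintly labels cortical layer 6 then, but the signal is gone within a week, so your sections would make the lesion look cleaner than it is. Expect to lose about half of the Tbr1-positive layer 6 neurons in somatosensory cortex.

Count every population labeled at either age, using 850 μm strips for cortex. Report 100 × ablated count / control count, with toxin-treated Cre-negative littermates as controls. Treat any barrel defect as the outcome of a combined thalamic and cortical lesion until you have tested each separately.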